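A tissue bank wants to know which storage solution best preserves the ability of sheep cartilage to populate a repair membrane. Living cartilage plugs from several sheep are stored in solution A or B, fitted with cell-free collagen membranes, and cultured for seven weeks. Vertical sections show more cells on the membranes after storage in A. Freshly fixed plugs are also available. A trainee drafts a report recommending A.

**1. How might cells come to be on these membranes?**

They may migrate actively and multiply. However, prolonged culture can also erode the articular surface, apparently freeing chondrocytes that spread onto nearby material. Solution A could therefore produce higher counts by leaving the cartilage more fragile.

**2. What should the trainee measure before recommending it?**

She should pair every membrane count with a blinded erosion grade from the same section, using fresh plugs as the baseline. The grades are smooth (0), lamina splendens lost (1), moderate superficial erosion (2), and complete surface loss (3). With one summary per plug, she should compare solutions both overall and within similar grades.

**3. What could she then conclude?**

If A has more cells and more erosion, breakdown is a plausible explanation, and B may preserve tissue better. More cells with no additional erosion better supports recruitment. Barely overlapping grades leave the question unresolved. Grade matching is unvalidated, and the underlying association comes from cattle, with mixed findings elsewhere, so she should check whether counts track erosion in her sheep.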